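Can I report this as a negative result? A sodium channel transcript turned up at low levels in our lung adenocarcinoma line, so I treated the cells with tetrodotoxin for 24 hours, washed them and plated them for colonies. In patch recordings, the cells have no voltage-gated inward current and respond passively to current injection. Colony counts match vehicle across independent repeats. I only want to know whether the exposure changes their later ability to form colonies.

Colony counts after a washout reflect both the exposure and the cells' response to its ending. That matters in cells that fire, because they can adapt to a day of silence and become overactive when released. Pretreatment may then stimulate growth, and testing the need for firing requires a blocker that stays in throughout.

Your recordings show that these cells are non-excitable. With no action potentials to suppress, there is no reason to expect rebound firing, and a little channel transcript does not change that. The ordinary reading of your experiment is right.

Calculate plating efficiency as colonies divided by cells seeded. Divide the treated value by the matched vehicle value for each independent repeat, and report the average ratio with its confidence interval, so readers can see how large an effect you could have missed. State that 24 hours of tetrodotoxin had no detectable effect on subsequent colony formation in this line, and include the recordings. You do not need an activity time course for that claim.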